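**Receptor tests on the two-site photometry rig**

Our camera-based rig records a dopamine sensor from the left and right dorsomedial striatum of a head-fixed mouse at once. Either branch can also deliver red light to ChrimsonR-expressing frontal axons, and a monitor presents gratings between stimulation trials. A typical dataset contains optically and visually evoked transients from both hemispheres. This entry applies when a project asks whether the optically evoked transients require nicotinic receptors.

The usual first move is to inject mecamylamine intraperitoneally, since one injection reaches both sides. However, even 10 mg/kg may leave terminal-evoked dopamine intact while grating responses shrink markedly. Use local delivery instead.

1. Implant an optofluid cannula at each site to be tested, so that the drug enters the tissue being stimulated and recorded.
2. Stimulate twice a minute for about 7.5 minutes, because each site needs its own baseline.
3. Deliver 2 µg/µL mecamylamine in sterile saline to one site at 0.06 µL/min for 10 minutes. Slow flow limits tissue disturbance.
4. Record again with unchanged light and camera settings, so that the peaks are comparable.
5. Run saline at that site on a different day, balancing the order, because fluid and rundown can also lower signals.
6. Compare 100 × after / before between treatments. Somewhat under half should remain with drug, although this is only a provisional guide.
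7. Verify that evoked acetylcholine persists, since this roughly 10 mM solution may block NMDA receptors too.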